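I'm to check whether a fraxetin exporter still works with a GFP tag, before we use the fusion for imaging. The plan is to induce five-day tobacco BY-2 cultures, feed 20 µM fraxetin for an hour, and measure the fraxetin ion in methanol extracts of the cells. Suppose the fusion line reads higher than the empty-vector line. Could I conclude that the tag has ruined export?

I'd be watching a single mass while the molecule has an hour to acquire another. Anything that gains atoms slips out of that window and gets scored as gone. Protease assays go wrong like this when a peptide oxidises, becomes heavier, and is counted as cut although it's still full length.

In my flasks the added weight would be sugar. BY-2 cells glycosylate fraxetin quickly and keep the products, so I'd badly underestimate what the controls hold. There's also something I couldn't have deduced: a working exporter can leave more free fraxetin inside while draining the much larger conjugated pool. The reason for the rise isn't established. I might throw away a good fusion.

So that result alone would say nothing about direction. I need parent plus conjugates on both sides of the membrane. I'll filter, freeze cells and medium at once, extract the cells in acidified methanol, and quantify the glycosides too, using fraxin as the standard. If recoveries match, and the fusion line keeps a smaller fraction of the total moles than the empty-vector line, I'll take that as support for export.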